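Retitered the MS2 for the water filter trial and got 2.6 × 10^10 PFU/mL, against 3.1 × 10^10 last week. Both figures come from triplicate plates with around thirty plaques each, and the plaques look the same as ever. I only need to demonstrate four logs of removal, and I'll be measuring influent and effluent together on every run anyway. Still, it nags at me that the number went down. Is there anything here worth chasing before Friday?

No, those are the same titer within counting error. Three plates of about thirty plaques give you roughly ninety in total, so each estimate has a 95% interval of about 20% either way, even before pipetting error. Your difference is 16%, or 0.08 log, and another titration could easily go back up.

Use 2.6 × 10^10 PFU/mL to plan Friday's spike, and give yourself enough headroom to measure the removal. An influent of 10^6 to 10^7 PFU/mL leaves 100 to 1,000 PFU/mL after exactly four logs, which is easy to count. About 0.4 mL of stock per liter gives 10^7 PFU/mL. Because you are measuring influent and effluent together, the exact stock titer drops out of the calculation anyway.

Plate the effluent neat as well as at tenfold and hundredfold dilutions, so that you get a result whether the filter does better or worse than expected. Handle effluent before influent and include a blank, since a trace of carryover can make a good filter look bad. If the feed is tap water, dechlorinate it before spiking so that disinfection is not counted as removal.

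If the effluent gives no plaques, report removal as greater than the value set by your detection limit for the volume plated. The stock is fine to use.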